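It would be easy to conclude that some rhinoceros stem cells have no use for the growth factor BMP4, since they become germ-cell precursors best when it is omitted from the second culture stage. But they meet it in the first stage, which possibly supplies all they need.

An ion channel called TRPM2 sets a similar trap. Once inactivated by calcium, the human version stays closed in a nominally calcium-free rinse, probably held there by leftover traces. Only a more stringent rinse brings some activity back. Either way, adding none is different from providing none.

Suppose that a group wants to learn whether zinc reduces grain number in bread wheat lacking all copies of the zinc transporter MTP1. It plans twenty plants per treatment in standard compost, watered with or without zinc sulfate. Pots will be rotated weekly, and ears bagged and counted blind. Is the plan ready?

The comparison assumes that the control goes unexposed. If the background has already produced the full effect, an extra dose will seem to do nothing. Here compost supplies the input, as the first stage or the rinse may do, and two matching harvests would wrongly clear zinc.

Both harvests should in fact be zero. In these knockouts, compost's own zinc can sterilise male and female organs alike, and soil holding half as much still prevents selfed seed.

The group needs a fertile baseline first. It should wash the seedlings' roots free of compost, plant them in equal volumes of sand and perlite, and feed three times weekly with nutrients containing 0.005 µM zinc sulfate. Since the threshold for sterility is unknown, it should then pilot rising doses from there, alongside wild-type siblings.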